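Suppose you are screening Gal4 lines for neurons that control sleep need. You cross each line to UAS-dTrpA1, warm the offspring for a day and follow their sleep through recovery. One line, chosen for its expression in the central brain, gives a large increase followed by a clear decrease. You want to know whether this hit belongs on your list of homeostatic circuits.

Most people would first add replicates and arousal tests. Those can establish that the flies really sleep, but they cannot locate the responsible cells. Your line may induce sleep through the brain and reduce it afterwards through the ventral nerve cord.

So repeat with and without tsh-Gal80, confirming that it removes cord expression and spares your brain cells. Correct for baseline and controls, and ask two separate statistical questions. Does Gal80 change the increase, and does it change the decrease? If the increase stays intact while the decrease disappears, you should not call that decrease a rebound.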